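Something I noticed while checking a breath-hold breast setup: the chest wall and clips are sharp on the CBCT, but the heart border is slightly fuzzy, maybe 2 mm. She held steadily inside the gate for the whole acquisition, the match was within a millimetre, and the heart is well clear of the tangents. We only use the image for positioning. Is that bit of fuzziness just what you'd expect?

Yes, that's just what you'd expect. A breath-hold stops the chest wall, but the heart keeps beating, and the CBCT averages over all the beats during the acquisition. The heart border normally moves a few millimetres with each one, so about 2 mm of blur is unremarkable.

The sharp chest wall and clips are good evidence that she held still, since a drifting or broken hold would have blurred or doubled them too. The heart may look crisper on the planning CT, because each slice there is acquired in a fraction of a second.

With a match within a millimetre and the heart well clear of the tangents, there's no reason to repeat the scan or change the preset. Carry on matching to the chest wall and clips as usual, and use the outer edge of the blur when you glance at heart clearance.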